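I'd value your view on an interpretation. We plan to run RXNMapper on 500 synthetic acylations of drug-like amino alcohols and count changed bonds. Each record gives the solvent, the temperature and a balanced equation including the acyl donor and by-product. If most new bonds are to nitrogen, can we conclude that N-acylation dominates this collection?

Your molecules gain a group, which brings to mind a difficulty in tracing atoms. When an addition has no recorded source, software may take its atoms from elsewhere in the molecule and invent bond changes. That is probably why RXNMapper labels bare substrate–metabolite pairs less accurately than maximum common substructure alignment does, although LocalMapper has no such deficit.

That error needs a missing source, however, and your equations are balanced. Every atom of the incoming acyl group is there in the donor. Synthetic reactions with their reactants supplied are what RXNMapper was built for, and its ranking on metabolite pairs doesn't carry over.

Go ahead with it, and count the new bonds to nitrogen and to oxygen. A clear nitrogen majority would support your conclusion for this collection.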